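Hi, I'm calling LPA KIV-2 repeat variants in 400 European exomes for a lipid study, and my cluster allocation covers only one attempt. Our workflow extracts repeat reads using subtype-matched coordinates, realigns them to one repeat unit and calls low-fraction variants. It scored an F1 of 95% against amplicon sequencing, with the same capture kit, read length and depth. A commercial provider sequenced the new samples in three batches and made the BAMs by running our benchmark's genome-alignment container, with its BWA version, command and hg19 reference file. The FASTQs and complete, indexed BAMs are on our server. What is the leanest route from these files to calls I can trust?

With one attempt available, we need to know whether these BAMs reached their present state by the same route as the benchmark's. KIV-2 reads map almost equally well to several repeat copies, so their placement depends on the aligner and reference. A different build, extra contigs or altered settings could move reads outside our extraction coordinates, and we would lose them without any error message.

Here, though, the provider ran our own container with the same BWA version, command and hg19 file. Ambiguous reads will have been distributed by the same rules, and the subtype-matched coordinates refer to the same sequence. The BAMs are complete, so we have no reason to suspect that poorly mapping reads were trimmed away. Starting again from FASTQ would spend our allocation recreating essentially the same alignments.

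Further upstream, capture efficiency, read length and depth determine whether we see a variant carried by only one or two of dozens of repeats. The kit, length and depth all match. Three sequencing batches could differ somewhat in noise, but their mere existence does not suggest a failure, and nothing we know links batch to lipid phenotype. That gives us no grounds to change the calling thresholds.

Could the benchmark and the new run share a blind spot? If we had validated against another exome pipeline, both might have missed the same reads. Amplicon sequencing bypasses capture and our coordinate-based extraction, so losses at those steps would already have counted against the 95% F1. That score still allows some errors, most plausibly at the lowest variant fractions, but this is the performance we accepted in choosing the workflow.

Let's run the validated workflow unchanged on all 400 supplied BAMs, extracting the repeat reads, realigning them to the single unit and calling variants. We do not need to redo the genome alignment, and I am fairly confident that accuracy will be close to the benchmark.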